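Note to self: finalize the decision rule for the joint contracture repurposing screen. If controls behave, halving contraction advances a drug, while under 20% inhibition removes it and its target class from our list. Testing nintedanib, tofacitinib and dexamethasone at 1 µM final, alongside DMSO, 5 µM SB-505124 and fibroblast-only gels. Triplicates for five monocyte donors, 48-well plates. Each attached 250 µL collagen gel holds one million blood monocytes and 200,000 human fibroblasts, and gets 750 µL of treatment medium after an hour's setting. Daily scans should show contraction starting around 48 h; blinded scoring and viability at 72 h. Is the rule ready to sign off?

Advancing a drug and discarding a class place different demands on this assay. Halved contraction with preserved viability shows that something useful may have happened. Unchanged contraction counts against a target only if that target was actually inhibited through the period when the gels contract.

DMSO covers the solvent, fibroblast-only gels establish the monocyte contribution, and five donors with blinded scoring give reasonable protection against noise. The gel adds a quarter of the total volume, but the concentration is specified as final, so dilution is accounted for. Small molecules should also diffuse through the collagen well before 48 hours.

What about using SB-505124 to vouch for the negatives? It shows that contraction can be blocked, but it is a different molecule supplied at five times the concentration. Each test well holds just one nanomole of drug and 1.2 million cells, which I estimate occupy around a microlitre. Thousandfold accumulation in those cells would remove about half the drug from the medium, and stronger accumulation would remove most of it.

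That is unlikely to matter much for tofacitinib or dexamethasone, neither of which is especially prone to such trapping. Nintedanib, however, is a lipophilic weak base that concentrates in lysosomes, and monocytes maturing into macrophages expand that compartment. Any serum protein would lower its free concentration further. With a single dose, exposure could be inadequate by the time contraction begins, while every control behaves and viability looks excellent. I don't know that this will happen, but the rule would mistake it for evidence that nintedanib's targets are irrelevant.

Tofacitinib has a separate difficulty, which I could not have reached by thinking through its chemistry or this protocol. It is simply an empirical fact that, in gels like these, 1 µM given at the start can leave contraction untouched, while the same dose withheld until about 24 hours can largely stop it. The evidence is slim and the explanation unsettled, so I can't count on higher or repeated doses from day zero to expose the effect. Early and delayed additions run side by side would show whether it applies to my cells.

I won't sign off the rule as it stands. Each drug gets a second set of triplicates per donor, left drug-free for 24 hours and then given 10 µL of 100 µM stock into the existing millilitre, alongside matched DMSO gels. I'll check that day's scan to be sure the dose precedes contraction. Halving contraction on either schedule will advance a drug. Removal will require under 20% inhibition on both, and will apply only to that compound at this concentration, with its class staying on the list.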